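Dear student,

Anyone measuring how soap-like compounds bind bacterial lipids would naturally assume that more compound displaces more fluorescent probe, until the signal levels off. In fact the signal can crest early and sink, probably because clusters of compound and lipid capture and dim the probe. The general difficulty is that, with a self-associating substance, a weak reading can mean either too little or too much. That brings me to your purification.

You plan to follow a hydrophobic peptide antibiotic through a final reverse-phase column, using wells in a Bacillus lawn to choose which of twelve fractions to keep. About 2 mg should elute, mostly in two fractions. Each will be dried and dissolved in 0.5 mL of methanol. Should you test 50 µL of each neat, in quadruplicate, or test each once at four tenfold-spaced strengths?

The first design lets a greasy compound reach high concentration with nothing weaker for comparison. Wherever response can reverse, the richest samples may then look the poorest. Your zone stands in for the fluorescence, and your main fractions for the top of the titration. They would deliver roughly 100 µg per well. You might keep the thin edges of the peak and throw away its centre.

Take the second design. A hydrophobic peptide can inhibit well at 5 µg and give no zone at 50 µg. The evidence comes from one system, and I cannot say that clustering is responsible, since the cause is unknown. Plate each fraction neat and diluted 10-, 100- and 1,000-fold, keeping 50 µL throughout. Keep any that inhibits at any strength, and map both limits of its activity with twofold steps before choosing a dose for later assays.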